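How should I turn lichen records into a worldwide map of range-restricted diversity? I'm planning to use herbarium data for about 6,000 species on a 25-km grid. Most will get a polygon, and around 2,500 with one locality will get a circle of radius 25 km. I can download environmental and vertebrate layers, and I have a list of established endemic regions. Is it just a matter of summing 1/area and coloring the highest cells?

Herbarium ranges begin as places where somebody picked up a specimen. When a species has only one such place, its mapped area comes from the radius you choose, which in your case gives about 1,960 km². Under 1/area, that lichen counts roughly 25 times as much per cell as one covering 50,000 km². In datasets with many of these circles, they can dominate and break the map into small, disconnected hotspots, so check for that before coloring anything.

The first remedy to try is **1/(A + c)**, with A as range area and c starting at **60,000 km²**. That reduces the contrast above to less than twofold. The number is a rule of thumb from another group of organisms and a different buffer size, so tune it as follows.

1. Calculate weights with c = 0, 15,000, 60,000 and 120,000 km².
2. Total each set by cell, convert to an equal-area projection, and outline the best-scoring 10% of land.
3. Display record density and your established endemic regions on top.
4. Examine the zero version. If it has only a few specks, your original formula is fine. If specks are surrounded by well-studied land where those lichens are missing, keep c small or zero.
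5. If specks instead mark collecting localities with no sampling around them, select a c at which they fade and the established small centers still show. Avoid going higher than you need, because ranges far below c get nearly identical weights and the result drifts toward ordinary richness.

To gauge how much sampling still shapes the result, train a random forest with spatial cross-validation, using log rarity as the response and sampling density, climate, elevation, biogeographic realm and vertebrate rarity as predictors. Set density to its maximum in all cells, predict, and note which centers drop out of the top 10%.

If you can't manage the map comparison, go with c = 60,000 km² for your worldwide map.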